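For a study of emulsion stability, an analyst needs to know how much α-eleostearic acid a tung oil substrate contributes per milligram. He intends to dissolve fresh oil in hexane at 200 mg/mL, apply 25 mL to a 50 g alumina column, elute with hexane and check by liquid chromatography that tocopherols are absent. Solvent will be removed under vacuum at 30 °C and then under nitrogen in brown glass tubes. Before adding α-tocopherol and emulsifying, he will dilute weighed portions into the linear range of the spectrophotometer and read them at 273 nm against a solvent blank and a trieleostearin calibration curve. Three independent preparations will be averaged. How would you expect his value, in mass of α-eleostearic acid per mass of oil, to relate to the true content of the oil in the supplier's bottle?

I start with the bottle, where the oil is almost entirely triglyceride and α-eleostearic acid typically makes up roughly 70 to 80% of the fatty acids. He loads 5 g onto the alumina, which retains tocopherols, free acids, peroxides and some triglyceride. Could that leave him with an unrepresentative sample? Simple loss of oil does not matter, because he weighs what he recovers. Removing a few percent of polar material can raise the content by only a few percent, and less if that material also contains eleostearate. Preferential retention of trieleostearin would work the other way, but most of the other triglycerides carry two eleostearoyl chains. Even selectively losing half the trieleostearin would lower the content by only roughly six percentage points, and I would expect less with thorough elution.

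Next I follow the oil through evaporation. Triglycerides will not evaporate, while residual hexane would lower the result in proportion to its weight, probably by under 1% after proper drying. Without tocopherol, the triene could oxidise or isomerise to the β form, which also absorbs near 273 nm. However, a substantial error needs a substantial fraction of the chains to react. That is unlikely in fresh oil handled promptly at 30 °C, under nitrogen and in brown glass.

Finally, the oil is read in true solution, within the linear range, against the same chromophore in essentially the same chemical form. Neither droplets nor added tocopherol are present to interfere. I only need to convert the units, since 1 mg of trieleostearin corresponds to about 0.956 mg of the acid.

I would therefore expect his value to match the bottle's true content within a few percent, perhaps slightly high because polar impurities have been removed, and probably around 0.7 to 0.8 mg per mg. Strictly, it describes the stripped oil, which is the substrate he will actually emulsify.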